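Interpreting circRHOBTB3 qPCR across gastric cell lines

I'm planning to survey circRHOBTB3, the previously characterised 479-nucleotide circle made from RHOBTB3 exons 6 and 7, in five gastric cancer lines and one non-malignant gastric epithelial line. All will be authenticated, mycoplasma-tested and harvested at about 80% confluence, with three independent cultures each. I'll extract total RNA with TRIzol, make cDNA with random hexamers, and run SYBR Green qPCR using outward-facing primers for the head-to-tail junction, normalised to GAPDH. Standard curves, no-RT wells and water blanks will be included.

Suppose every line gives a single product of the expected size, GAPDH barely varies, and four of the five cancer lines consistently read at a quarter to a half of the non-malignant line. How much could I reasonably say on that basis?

Outward-facing primers detect a head-to-tail junction, which in principle could also occur in a linear RNA made by trans-splicing or from rearranged DNA. That matters when claiming a new circle, but this one has already been characterised. To explain your pattern, a linear product would have to supply much of the signal in the non-malignant line, and such products are generally rare. Any extra junctions from rearrangements in the cancer lines would raise their readings, working against the decrease you see. I would therefore read the signal as circRHOBTB3.

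Random hexamers suit a circular template, and a single correctly sized product with stable GAPDH supports the quantification. Given good standard curves and clean blanks, a consistent two- to fourfold difference, about one to two cycles, is readily measurable.

You can reasonably say that circRHOBTB3 is about 50–75% lower in four of five gastric cancer lines than in the non-malignant line tested. Show all six lines, including the exception, with the three independent cultures plotted for each.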